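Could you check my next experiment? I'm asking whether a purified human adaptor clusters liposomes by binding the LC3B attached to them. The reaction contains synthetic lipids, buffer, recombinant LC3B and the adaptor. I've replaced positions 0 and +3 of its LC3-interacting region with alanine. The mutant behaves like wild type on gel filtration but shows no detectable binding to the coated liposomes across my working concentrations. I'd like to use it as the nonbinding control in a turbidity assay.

Loss of binding to one ATG8 paralog does not establish loss of binding to the rest. In human cells, a double-alanine mutant can lose LC3B yet function normally through the other family members. For a cellular experiment, I would have you also delete the core with its C-terminal flank and screen both constructs against all six.

Your reaction, however, contains LC3B as its only ATG8, and you have measured that very interaction under your working conditions. Nothing in the tube can stand in for it. Go ahead with the control you have.

1. Titrate wild type and mutant over the same concentrations, using one batch of coated liposomes.
2. Include uncoated liposomes with each protein, coated liposomes without adaptor, and each protein alone.
3. Record turbidity over time, subtract the starting baseline, and repeat with independent preparations.

If clustering needs both wild-type adaptor and the LC3B coat, you have good evidence that the motif's interaction with LC3B drives it. State that conclusion for your reconstituted system. It requires no further mutants or paralogs.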